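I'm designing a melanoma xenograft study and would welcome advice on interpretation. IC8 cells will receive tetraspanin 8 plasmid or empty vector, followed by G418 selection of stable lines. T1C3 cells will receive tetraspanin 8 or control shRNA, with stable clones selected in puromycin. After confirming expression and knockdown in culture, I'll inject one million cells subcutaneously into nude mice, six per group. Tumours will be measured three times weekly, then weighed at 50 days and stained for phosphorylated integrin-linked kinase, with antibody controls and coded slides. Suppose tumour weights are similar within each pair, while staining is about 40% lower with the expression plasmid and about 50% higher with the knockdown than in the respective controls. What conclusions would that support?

Let's draw the two pairs side by side. In IC8 we add tetraspanin 8 and phosphorylated ILK staining falls, while in T1C3 we remove it and staining rises. We have opposite manipulations giving opposite responses in two backgrounds, and similar weights make tumour size an unlikely explanation.

We should ask whether 50 days without selection lets cells silence the plasmid or escape knockdown. Some drift is possible, but it would pull each group towards its control. To explain away the similar weights, it would need to be early and extensive in both lines, which fits poorly with the clear staining differences still present at harvest. The growth curves would also help reveal an early difference that later closed. Staining spare sections for tetraspanin 8 would confirm retention.

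Then we consider whether selection simply gave us unusual clones. That could matter for one pair alone, but two independently derived pairs would have to differ by accident in just the complementary directions. That is much less likely than a shared effect of tetraspanin 8.

So we can conclude that tetraspanin 8 negatively regulates ILK phosphorylation, as measured by this stain, in these xenografts, without a detectable effect on subcutaneous tumour growth. With six mice per group, we are arguing against a large growth effect, and a small one remains possible. We would need total ILK staining to separate less protein from less phosphorylation per molecule, and separate experiments to claim a direct interaction or effects on invasion or metastasis.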